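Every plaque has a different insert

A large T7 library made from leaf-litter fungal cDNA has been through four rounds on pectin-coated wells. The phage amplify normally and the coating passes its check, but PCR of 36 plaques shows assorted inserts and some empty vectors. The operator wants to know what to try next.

The usual response is to rebuild the library, but that treats an insensitive sample as proof of failure. Carbohydrate binders may gain only 10- to 15-fold per round. After four rounds, one that started at 10⁻⁸ is still at roughly 0.05% or less.

Continue from the stored lysate through round eight. To adjust that total, use n = log(target odds / starting odds) / log(E), where odds are f/(1−f), f is the clone's share, and E is its net gain each round. Aim for a 10% share. Keep eluting with competing sugar, change between 3% BSA and 5% skim milk every two rounds, and save each pool. Sequence bands that recur, then verify binding with purified protein.

The suggested gain is only loosely established. Measure yours by diluting a known binder into empty phage at several ratios and following it with plaque PCR. If this control never rises, examine the selection conditions. Additional rounds cannot help a clone that its competitors outpace.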